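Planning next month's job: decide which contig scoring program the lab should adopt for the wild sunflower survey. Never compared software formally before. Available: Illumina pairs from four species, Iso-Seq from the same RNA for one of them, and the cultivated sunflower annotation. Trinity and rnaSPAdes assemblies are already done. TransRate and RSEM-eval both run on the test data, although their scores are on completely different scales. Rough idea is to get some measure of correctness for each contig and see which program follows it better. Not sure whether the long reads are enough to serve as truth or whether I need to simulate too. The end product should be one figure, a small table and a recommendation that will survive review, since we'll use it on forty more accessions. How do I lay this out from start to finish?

I'll use Iso-Seq as the main truth, plus one simulation to cover weakly expressed transcripts, avoiding RSEM's simulator because it favours RSEM-eval. The cultivated annotation is only a cross-check, since divergence resembles error.

First I'll fix the metric: each contig's base-level F1 against its best Iso-Seq match from minimap2, leaving unmatched contigs as unknown. Then I'll score all eight assemblies, giving both programs identical reads. Spearman correlation with F1 sidesteps the scales, and 1,000 paired bootstraps by gene give an interval on the difference. Both must beat length and coverage alone.

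Accurate but redundant contigs can lose their reads to longer ones and score bottom, which can change the winner. So I'll report correlations with and without contigs that either program scores bottom (TransRate's minimum, or RSEM-eval at or below zero, checked against read counts).

The figure shows accuracy against score percentile, by assembler and expression. The table gives correlations, contig counts, cross-species agreement with the annotation, and runtime. I'll adopt the consistent winner of both analyses, or the easier program if tied or split, testing its cutoff on held-out genes.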